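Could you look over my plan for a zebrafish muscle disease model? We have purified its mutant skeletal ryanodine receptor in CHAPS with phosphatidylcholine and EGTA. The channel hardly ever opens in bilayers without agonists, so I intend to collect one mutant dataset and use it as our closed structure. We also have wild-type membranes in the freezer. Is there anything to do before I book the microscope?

Record both genotypes with 2 mM ATP at 40 nM free calcium first. Resting recordings hide sensitization because neither channel opens much. CHAPS with lipid can itself act as a stimulus, so if the mutant responds much more strongly, plan for a possible open majority on the grid.

Then purify wild type identically and classify pilots of both, matching supports and processing. Interpret the mutant's open fraction only against that control, remembering that closed wild type does not prove the conditions neutral. The evidence is narrow, so let your pilots establish how zebrafish receptors behave.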